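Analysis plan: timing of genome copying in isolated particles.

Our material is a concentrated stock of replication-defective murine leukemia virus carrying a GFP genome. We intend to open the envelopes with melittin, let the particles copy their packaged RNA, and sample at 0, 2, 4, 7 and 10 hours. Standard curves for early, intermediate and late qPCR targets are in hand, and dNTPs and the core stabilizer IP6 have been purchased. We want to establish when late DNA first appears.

Add millimolar ribonucleotides to the reaction: 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP, from neutralized stocks. With only dNTPs and IP6, long products nearly vanish, so the apparent timing would reflect an inadequate mix. Extra IP6 stabilizes cores but restores little synthesis.

The other final concentrations will be 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin.

After DNase treatment and inactivation, combine 8 µL of particles with 10 µL of 2x mix and 2 µL of water. Incubate at 37 °C, column-purify each time point and quantify all three targets. Define onset as the first sample with quantifiable late DNA above the no-dNTP background, and confirm long products by endpoint PCR.

At 10 hours, also test separate omissions of ribonucleotides, IP6 and melittin, plus addition of AZT triphosphate. Each should lower yield markedly. The ribonucleotide omission checks a requirement so far established in one buffer system.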